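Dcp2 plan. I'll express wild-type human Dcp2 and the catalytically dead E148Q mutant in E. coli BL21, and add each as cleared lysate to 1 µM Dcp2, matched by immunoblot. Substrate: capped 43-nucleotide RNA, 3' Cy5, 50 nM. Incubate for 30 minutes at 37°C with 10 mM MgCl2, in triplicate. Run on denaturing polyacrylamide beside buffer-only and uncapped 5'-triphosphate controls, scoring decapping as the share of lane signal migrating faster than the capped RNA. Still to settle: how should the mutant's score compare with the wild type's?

Decapping removes m7GDP and leaves a 5'-monophosphate RNA that runs only about a nucleotide ahead of the substrate. My score, however, counts every faster Cy5 species. Would anything else make them? Cleared BL21 lysate contains plenty of ribonucleases, and 30 minutes at 37°C with magnesium gives them ample opportunity to cut 50 nM RNA. Neither the cap nor the 3' dye prevents internal cleavage, and labelled fragments will generally run faster.

E148Q lysate carries those nucleases just as wild-type lysate does. Matching Dcp2 by immunoblot does not match them, so a more poorly expressed protein brings more. The buffer-only and triphosphate lanes cannot correct for this.

I should purify both proteins, include an empty-vector preparation, and score only the band matching a 5'-monophosphate standard, confirmed by its sensitivity to Xrn1. E148Q should then be near background.

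With crude lysates, I expect the mutant to score substantially, possibly as high as wild type or higher, because both scores will largely reflect degradation.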